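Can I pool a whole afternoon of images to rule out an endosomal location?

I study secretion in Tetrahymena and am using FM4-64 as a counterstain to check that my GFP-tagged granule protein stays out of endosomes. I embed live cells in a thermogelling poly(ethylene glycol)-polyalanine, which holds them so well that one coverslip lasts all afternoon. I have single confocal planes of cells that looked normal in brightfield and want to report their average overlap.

These images arise as FM4-64 enters with internalized membrane and moves through a cell that is still reacting to its surroundings. Confined Tetrahymena can develop what look like multivesicular phagosomes, possibly from stress, and the dye builds up in them. This increases with time under glass. It is particularly associated with polyethylene oxide, but your gel still requires screening.

Pooling everything could mislead you either way. Bodies without GFP would lower the dye's overlap and flatter your hypothesis, whereas autofluorescent ones could suggest a false association. The size of these errors has not been established.

Single planes can miss the bodies, so collect a new set:

1. Monitor one mount for phagosome-sized stained structures with vesicles inside. Do not count ordinary food vacuoles or the normal posterior endosome clusters. Set a rejection rule and a maximum slide age.
2. On fresh mounts, focus through each cell viewing FM4-64 alone. Acquire and quantify only cells largely or entirely free of those structures.
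3. Graph overlap and rejection rate against minutes since mounting to check your time limit.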